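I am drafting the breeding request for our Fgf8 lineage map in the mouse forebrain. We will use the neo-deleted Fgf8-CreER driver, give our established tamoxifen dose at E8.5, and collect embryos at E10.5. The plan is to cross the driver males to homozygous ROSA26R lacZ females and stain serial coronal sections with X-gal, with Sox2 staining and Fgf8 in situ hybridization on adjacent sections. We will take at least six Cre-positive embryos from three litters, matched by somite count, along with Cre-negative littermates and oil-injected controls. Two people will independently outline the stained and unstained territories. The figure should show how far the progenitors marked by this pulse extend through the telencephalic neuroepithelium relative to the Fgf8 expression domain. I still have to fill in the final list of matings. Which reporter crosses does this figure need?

The figure depends on the border between stained and unstained neuroepithelium, so what matters is whether a cell marked by your pulse could fail to turn blue. That would happen if the reporter were silent in part of the tissue. It can be a concern with randomly inserted transgenes or some mature cell types, but ROSA26 is broadly active in the early neuroepithelium. Recombination is inherited, so division will not dilute the label, and two days should allow ample enzyme to accumulate.

A more easily recombined reporter might label additional cells, including some with weak Fgf8 expression. That would matter if you were claiming to show every descendant of the Fgf8 domain. Your claim concerns the progenitors marked by this pulse, at an established dose, and mosaic labelling is compatible with that. The driver is also unlikely to be distorted by its selection cassette, since neo has been removed.

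The other ways to misplace the border are already covered. Oil-injected controls will reveal recombination without tamoxifen, and Cre-negative littermates will reveal background X-gal staining. Sox2 will show whether the unstained territory is progenitor tissue, while the adjacent in situ gives you the current Fgf8 domain in the same embryo. Somite matching across three litters, with two independent outlines, should keep differences in stage or judgement from passing as differences in spread.

I am confident that the one cross you have planned is enough. List the neo-deleted Fgf8-CreER males against homozygous ROSA26R lacZ females, for both the tamoxifen and the oil groups. Every embryo will inherit the reporter and about half should carry the driver, so the same matings supply your Cre-negative littermates. Go ahead and submit the request on that basis.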